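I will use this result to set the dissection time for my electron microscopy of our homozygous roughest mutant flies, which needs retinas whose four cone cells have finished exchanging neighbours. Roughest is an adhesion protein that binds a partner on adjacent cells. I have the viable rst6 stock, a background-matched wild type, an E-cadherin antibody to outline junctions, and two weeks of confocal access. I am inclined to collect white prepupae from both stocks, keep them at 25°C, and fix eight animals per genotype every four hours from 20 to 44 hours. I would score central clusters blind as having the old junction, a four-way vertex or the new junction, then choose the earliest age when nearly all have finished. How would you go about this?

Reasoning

Choosing the earliest age when nearly all clusters have finished assumes that the mutant eventually finishes. Normally the anterior and posterior cone cells lose their contact, pass through a four-way vertex, and give way to a junction between the polar and equatorial cells. Roughest binds Hibris, which cone cells express, and adhesion among these cells and their pigment cell neighbours helps determine which arrangement is stable. Altering it could therefore change the destination as well as the speed. Some clusters might stall or slip back, so the finished fraction could level off well below your criterion. Simply waiting longer would then never deliver the tissue you need.

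Would four-hour spacing miss the event? The exchange unfolds over many hours, and you need only its completion, so that is fine. White prepupae fix the starting age to within about an hour, and central clusters limit the developmental gradient across the eye. Eight animals should also suffice, provided you calculate a fraction for each animal.

Scoring could suffer because roughest disrupts the surrounding lattice. However, E-cadherin should still outline the cone contacts, and the retina's overall axes distinguish old junctions from new ones, so I don't expect that to defeat you.

Incomplete exchange is the risk that remains. I can't say that it will occur in rst6, but it is credible enough to change the order of work. I would collect the series as proposed and image the 36, 40 and 44 hour samples of both genotypes first. If nearly all mutant clusters have the new junction, work backwards to the earliest such age. If the wild type has finished while the mutant is still climbing, use the remaining confocal time on later ages. If the mutant has levelled off short of completion, dissect at the start of that plateau and identify each cluster's junction in tangential electron microscopy sections, treating the unfinished ones as part of the phenotype.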